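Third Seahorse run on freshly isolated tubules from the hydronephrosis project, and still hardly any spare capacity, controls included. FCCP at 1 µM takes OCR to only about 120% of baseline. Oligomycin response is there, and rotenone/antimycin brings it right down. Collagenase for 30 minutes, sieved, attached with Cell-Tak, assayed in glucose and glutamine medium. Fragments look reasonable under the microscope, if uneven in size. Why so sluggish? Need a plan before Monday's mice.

My best bet is that the tubules are short of fuel. Proximal tubules use glucose poorly, and glutamine alone may not sustain uncoupled respiration. Add 1 mM pyruvate and 2 to 5 mM lactate, with the medium at pH 7.4.

Three other causes are worth testing:

- The FCCP dose may be wrong. Try 0.5, 1, 2 and 4 µM, since both too little and too much give a weak response, and any BSA raises the requirement.
- Oligomycin pretreatment can depress the maximum, because tubules can't maintain ATP by glycolysis. Include wells given FCCP directly.
- Large fragments or overloaded wells can run out of oxygen. Inspect the raw oxygen traces from your existing runs, sieve out clumps, and try half the loading.

Before Monday, use one spare control kidney to compare old and supplemented medium across the FCCP doses, without oligomycin. Use remaining wells for half loading and oligomycin pretreatment, then take forward the lowest dose giving a sustained maximum. If no tissue is available, use supplemented medium and two successive FCCP injections, reaching 1 and then 3 µM.

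If nothing helps, shorten digestion to 15 to 20 minutes and assay promptly, since damaged tubules can look fine. A large response to added ADP would suggest leaky cell membranes. If your controls are the opposite kidneys of obstructed mice, run tubules from sham-operated mice alongside, since prolonged obstruction can impair mitochondria on both sides.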